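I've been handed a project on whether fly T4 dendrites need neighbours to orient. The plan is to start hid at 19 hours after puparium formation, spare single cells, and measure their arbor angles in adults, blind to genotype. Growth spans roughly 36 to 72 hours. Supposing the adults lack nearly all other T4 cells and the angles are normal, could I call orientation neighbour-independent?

I'd be letting one observation stand guarantee for something I never looked at. Where coverage is merely assumed, untouched members can carry on and hide the effect. It reminds me of cultured cells given several plasmids: one visible marker is taken to mean all are expressed, yet often they aren't, and nobody knows why.

My marker would be the empty adult tissue. The growing dendrite might have had plenty of company, so I could be ruling out a cue that I never took away.

Removal by hid is slow in these pupae. I should allow for half the membrane signal remaining two days after onset, even with 95% adult loss. I'll compare a driver starting around 0 hours, imaging coexpressed membrane GFP at 36, 54 and 72 hours against neuropil stain and age-matched controls. I'll use the one that clears most while keeping the layers normal. Even then, unchanged angles will speak only for the period when neighbours were mostly gone.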